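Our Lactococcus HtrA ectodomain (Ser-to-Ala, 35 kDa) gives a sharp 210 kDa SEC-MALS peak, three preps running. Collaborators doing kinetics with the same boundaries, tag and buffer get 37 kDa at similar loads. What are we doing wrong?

Probably nothing. If your collaborators are doing kinetics, they have the active enzyme, and my best bet is that your hexamer comes from the Ser-to-Ala mutation. Many HtrA proteases assemble when substrate binds, and an inactive one can pick up E. coli proteins or peptides and carry them through every prep. The substitution itself may also favour assembly, because changes at the active site can reach the rest of the protein, though which cause matters is uncertain. Their 37 kDa is believable, since Gram-positive HtrA ectodomains can be monomers rather than the familiar trimers.

First confirm which variant they measured, and make wild type in your own lab to separate mutation from handling. It will probably survive purification, but check that it is full length and cleaves beta-casein. Then run it beside the mutant on your SEC-MALS on the same day, at matched loads, with BSA as a check. I'd consider these explanations in order:

1. Only the mutant assembles. To find out why, look for extra bands or a low smear on an overloaded Tricine gel, and analyse the acid-denatured peak by LC-MS. A clean gel or a mass of exactly six chains doesn't exclude bound material, because mixed peptides stain poorly and weigh little. To strip them, wash the protein on nickel resin (assuming a His tag) with 6 M guanidine or 8 M urea, refold by gradually removing the denaturant, and repeat SEC. Check the fold by CD or thermal melt. A folded monomer that reassembles on adding beta-casein would point to trapped substrate, but it still carries the mutation and can't stand in for wild type.

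2. The chains differ more than you think. Active HtrA can trim its own ends and lose an assembly contact, and a small clip would be within MALS error. Intact masses of both proteins and resequenced plasmids will reveal this or a stray mutation. If theirs is clipped, compare a fresh prep made quickly in the cold.

3. The measurements differ. This is unlikely for a sixfold gap, but if both proteins elute at the same volume, check the concentration source, extinction coefficient and detector calibration in each lab.

Use intact, active wild type for claims about the resting state, and if it is monomeric, report the hexamer as a property of the mutant. Keep your existing preps, since a stable hexamer could be excellent material for structural work, and wild type might still assemble on substrate or at the membrane.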